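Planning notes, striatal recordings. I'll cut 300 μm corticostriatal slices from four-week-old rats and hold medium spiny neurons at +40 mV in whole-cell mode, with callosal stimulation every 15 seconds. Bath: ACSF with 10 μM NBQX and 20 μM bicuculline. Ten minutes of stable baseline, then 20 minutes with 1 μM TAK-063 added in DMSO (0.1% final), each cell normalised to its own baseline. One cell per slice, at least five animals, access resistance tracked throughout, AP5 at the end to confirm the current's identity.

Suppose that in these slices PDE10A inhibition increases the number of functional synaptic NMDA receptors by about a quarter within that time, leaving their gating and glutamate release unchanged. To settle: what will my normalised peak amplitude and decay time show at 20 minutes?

Holding at +40 mV relieves the magnesium block of NMDA receptors. With AMPA and kainate receptors blocked by NBQX and GABA-A receptors by bicuculline, the evoked outward current is essentially all NMDA current. Its peak depends on the number of receptors reached by glutamate, their open probability and the current through each channel. Its decay depends mainly on gating and glutamate unbinding. Adding receptors of the same kind therefore scales the waveform without changing its shape. This holds whether or not glutamate saturates them, because they bind only a small fraction of what is released.

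Could drift hide the increase, given that each cell is its own control? NMDA currents can run down during whole-cell recording, but cancelling this effect would take a 20% loss over 20 minutes. A steady decline that fast would already show as a fall of roughly 10% across the baseline, and that cell would fail my stability requirement. Tracking access resistance covers the other main source of drift. One stimulus every 15 seconds allows the current to recover fully, and 0.1% DMSO should do little on this scale.

At 20 minutes, I expect a normalised peak amplitude of about 1.25 and a normalised decay time of about 1.0. A 200 pA baseline response, for example, would become roughly 250 pA, with individual cells scattering around that proportional gain. Charge transfer should also rise by about a quarter, and AP5 should abolish the current. When I scale the averaged baseline and TAK-063 traces to the same peak, they should superimpose.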